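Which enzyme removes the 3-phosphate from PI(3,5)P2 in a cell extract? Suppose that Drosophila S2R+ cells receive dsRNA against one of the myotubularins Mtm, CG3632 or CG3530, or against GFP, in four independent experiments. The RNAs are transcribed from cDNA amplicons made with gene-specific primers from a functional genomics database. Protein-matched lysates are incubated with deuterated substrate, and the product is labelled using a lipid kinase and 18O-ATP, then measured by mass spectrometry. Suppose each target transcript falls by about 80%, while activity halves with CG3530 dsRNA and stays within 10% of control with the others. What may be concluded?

Your cells dice each long dsRNA into roughly 21-nucleotide guides, so a related myotubularin could be silenced if it shared a near-identical stretch. That is unlikely with gene-specific amplicons from such diverged paralogues. Your results also argue against it: directly reducing Mtm or CG3632 by 80% barely changes activity, so incidental silencing of either would hardly halve it. Measuring all three transcripts in the CG3530 samples would exclude joint depletion.

Over the following days, each cell loses existing enzyme only through turnover and division, so an 80% fall in transcript may leave considerably more than 20% of the protein. That limits your negative results, but cannot create the positive one. Once the cells are lysed, the enzymes meet the same added substrate at matched total protein, and the deuterium distinguishes its product from any PI5P the cells accumulated beforehand.

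You can conclude that CG3530 is a major contributor to PI(3,5)P2 3-phosphatase activity in these extracts, accounting for roughly half or more, most likely through direct catalysis. Mtm and CG3632 make no detectable contribution at this degree of knockdown. The remaining activity could be residual CG3530 or other enzymes, and the ranking in intact cells may differ.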